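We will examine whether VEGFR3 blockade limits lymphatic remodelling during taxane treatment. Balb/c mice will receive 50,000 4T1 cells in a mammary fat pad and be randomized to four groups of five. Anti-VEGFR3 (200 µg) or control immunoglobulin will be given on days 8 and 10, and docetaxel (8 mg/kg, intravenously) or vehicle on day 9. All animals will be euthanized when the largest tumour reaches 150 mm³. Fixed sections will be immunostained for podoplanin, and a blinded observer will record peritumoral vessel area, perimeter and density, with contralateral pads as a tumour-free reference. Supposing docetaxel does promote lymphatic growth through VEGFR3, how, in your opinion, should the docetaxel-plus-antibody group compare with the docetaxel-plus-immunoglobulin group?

I picture myself as a lymphatic endothelial cell beside the tumour. For eight days I have been receiving VEGF-C from tumour cells and macrophages, and I may already have begun to enlarge my vessel. On day 8 the antibody seeps through the interstitium and occupies my VEGFR3. Docetaxel arrives the next day and largely leaves the blood within hours, but my injured neighbours can keep signalling for days. With control immunoglobulin, I respond by spreading, dividing and sprouting. With the blocking antibody, topped up on day 10, I barely register the signal.

Will I still be in that state when I am fixed? The largest tumour will probably reach 150 mm³ around days 12 to 16, as a rough estimate. Harvest within a day or so of docetaxel would leave me little time to respond, while a delay of weeks could let me escape blockade. Several days is enough for vessel enlargement, and an antibody with a half-life of days should cover most of that interval. Everyone is collected together, and my vessel wall will not remodel in the minutes before fixation, so timing is unlikely to erase the difference.

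I also wonder whether I could be mistaken for a podoplanin-positive fibroblast. That would matter if all stained pixels were counted, but an observer tracing endothelial-lined vessels at the tumour margin should exclude most of those cells.

I therefore expect the docetaxel-plus-antibody group to have smaller peritumoral lymphatic area and perimeter than the docetaxel-plus-immunoglobulin group, approaching the antibody-plus-vehicle values. Density should also be lower, though perhaps less clearly, because new vessels take longer to form. Established lymphatics should persist, and contralateral pads should change little. Since blockade also limits tumour-driven growth, the telling result is that docetaxel's increase over vehicle shrinks or disappears with the antibody.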